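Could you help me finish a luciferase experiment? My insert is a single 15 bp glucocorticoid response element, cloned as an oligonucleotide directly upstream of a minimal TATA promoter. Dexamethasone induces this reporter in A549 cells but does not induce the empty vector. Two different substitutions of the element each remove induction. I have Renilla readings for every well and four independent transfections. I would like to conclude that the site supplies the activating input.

That conclusion is appropriate, and you can analyze the plates you already have.

Substitutions can mislead when a site sits within a larger enhancer. Local damage may then disable surrounding sequence that would have worked had the region been removed, which is why one would compare substitutions with a regional deletion. Your entire insert is one response element. There is no remaining enhancer to disable and no neighboring enhancer site to harbor a repressor. Removing the insert just recreates your uninducible empty vector.

Proceed with the standard analysis:

1. Divide firefly by Renilla signal in each well, and average technical replicates.
2. For each construct within each transfection, divide the dexamethasone value by the vehicle value.
3. Compare log fold induction of the wild type with each mutant and the empty vector, pairing by transfection.
4. Show the uninduced values too, so readers can see any baseline changes.

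Agreement between two substitutions makes an accidentally created binding site unlikely. Report that hormone induction of this reporter requires activating input through the element.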